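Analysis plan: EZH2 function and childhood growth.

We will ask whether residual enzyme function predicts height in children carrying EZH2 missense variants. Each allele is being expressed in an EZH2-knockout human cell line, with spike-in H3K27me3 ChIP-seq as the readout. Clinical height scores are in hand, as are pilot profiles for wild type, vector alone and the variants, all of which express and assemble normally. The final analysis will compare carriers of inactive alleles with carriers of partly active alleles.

Before grouping carriers, we will profile the alleles alongside an expression-matched, assembling, catalytically dead rescue. Each replicate's signals will be scaled as 100 × (allele − dead)/(wild type − dead).

EZH1 can accumulate after knockout and recede when either active or inactive EZH2 returns. A vector baseline could thus remove too much signal, placing partly active alleles in the inactive group and distorting the height comparison. Because this offset has no established general size, we will measure it by scoring vector alone on the same scale, with accompanying EZH1 blots.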